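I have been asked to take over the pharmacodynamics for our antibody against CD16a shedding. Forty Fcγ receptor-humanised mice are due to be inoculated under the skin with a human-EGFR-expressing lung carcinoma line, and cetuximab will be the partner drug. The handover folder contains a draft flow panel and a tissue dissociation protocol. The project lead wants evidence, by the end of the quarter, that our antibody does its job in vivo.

My first decision is the tissue, because it could reverse my conclusion. The tumour is tempting, since NK cells meet coated targets there. But staining shows the balance of synthesis, internalisation and cleavage, and tumour NK cells and macrophages can have less CD16a under a combination that works. Receptor engagement or TGF-β might explain that, though neither is proven. I need cells with a loss that the blocker can visibly prevent, so I will use blood NK cells. Blood monocytes may have no loss to rescue.

1. I will assign ten mice each to isotype, cetuximab, blocker and combination, giving 0.1 mg of each antibody on days 5 and 6, then weekly.
2. Before sampling, I must confirm that our anti-human CD16 clone does not compete with the blocker.
3. On day 21, I will draw anticoagulated blood, lyse the red cells and stain promptly in the cold.
4. I will gate live CD45⁺CD3⁻NK1.1⁺ singlets and exclude myeloid cells. Defining NK cells by CD16 would discard the very cells that have shed it.
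5. Using a fluorescence-minus-one threshold, I will calculate 100 × CD16a⁺ NK cells / all NK cells for each mouse.
6. I will ask whether cetuximab is below isotype, and only then whether the combination is above cetuximab. Acceptance limits must wait for pilot estimates of both gaps.

If blood is inconclusive, I will stimulate NK cells with PMA and look for both retained surface CD16a and less soluble CD16a with the blocker. Cells expressing non-cleavable CD16a would reveal whether the blocker itself slightly dims staining.

The evidence behind this choice covers one blocker, model and time point, so I will recheck it if we change the partner antibody. I should also warn the lead now that dim tumour staining would not establish failure.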